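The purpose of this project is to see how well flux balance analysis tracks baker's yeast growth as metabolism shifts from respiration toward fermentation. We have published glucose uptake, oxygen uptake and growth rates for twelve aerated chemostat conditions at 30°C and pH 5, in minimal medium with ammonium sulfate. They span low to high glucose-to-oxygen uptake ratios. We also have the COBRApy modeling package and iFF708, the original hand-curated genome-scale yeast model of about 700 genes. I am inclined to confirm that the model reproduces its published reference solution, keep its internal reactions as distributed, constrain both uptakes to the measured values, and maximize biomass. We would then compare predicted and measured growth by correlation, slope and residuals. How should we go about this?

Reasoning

With glucose and oxygen uptake both fixed, predicted growth depends mainly on carbon and energy balances. Respiration in yeast yields roughly 16 ATP per glucose and fermentation yields two, with biomass yields of about 0.5 and 0.1 grams per gram. Flux balance analysis can miss aerobic fermentation when oxygen is unconstrained, because the optimizer prefers respiration. Here the measured oxygen uptake caps that route. At uptakes of 10 mmol glucose and 6 mmol oxygen per gram per hour, for example, only about one mmol of glucose can be fully oxidized, and most of the remainder must go to ethanol and biomass.

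The age of iFF708 could matter if its simplified compartments or energy costs distorted these balances. However, it contains glycolysis, mitochondrial respiration, and ethanol and glycerol production, with a realistic effective yield near one ATP per oxygen atom. Its fixed biomass composition is an approximation, but shifting a tenth of cell mass between carbohydrate and protein should move yield by around ten percent or less. That is small beside a yield range of up to fivefold, and it is the kind of discrepancy the residuals are meant to reveal.

Sterol and unsaturated fatty acid synthesis require oxygen, which would prevent growth in unsupplemented anaerobic medium. That demand is on the order of tenths of a millimole per gram of biomass, or hundredths of a millimole per gram per hour at a growth rate of 0.1 per hour. Aerated cultures ordinarily consume far more, so it should not limit these predictions.

Correlation alone could flatter the model, since growth often rises with glucose uptake. A uniform twenty percent overprediction would leave correlation untouched, but the planned slope would expose it, and the residuals would show any drift toward the fermentative end.

None of these concerns is likely to undermine the comparison. Go ahead as planned, reproducing the reference solution, retaining the internal reactions, constraining both uptakes and maximizing biomass across all twelve conditions.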